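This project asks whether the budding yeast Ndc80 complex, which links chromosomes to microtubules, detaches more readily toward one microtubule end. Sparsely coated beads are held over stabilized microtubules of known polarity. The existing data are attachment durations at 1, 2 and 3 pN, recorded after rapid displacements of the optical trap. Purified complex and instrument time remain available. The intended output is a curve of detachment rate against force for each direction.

The primary analysis will use new recordings in which force builds slowly. With the trap stationary at 0.06 pN/nm, the stage will travel back and forth at 90 nm/s. The existing durations cannot settle the question alone, because abrupt loading can produce a directional difference that vanishes under gradual loading.

Only attachments formed at zero force will qualify. Line fits to the final 200 ms before rupture will supply the true loading rate r(F), which compliance lowers below nominal. Each direction's curve will be k(F) = r(F)p(F)/S(F), with p the rupture-force probability density and S the proportion surviving to F. We will bootstrap confidence bands and compare the two force distributions by a Kolmogorov–Smirnov test. Nucleotide-free dynein motor domain, which holds more strongly backward, will serve as the positive control.

This dependence on loading history has been shown for a single dynein fragment and may not extend to Ndc80. We will therefore superimpose old and new rates from the same preparation for each direction. Agreement will admit the older data, while disagreement will be reported as protocol dependence.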